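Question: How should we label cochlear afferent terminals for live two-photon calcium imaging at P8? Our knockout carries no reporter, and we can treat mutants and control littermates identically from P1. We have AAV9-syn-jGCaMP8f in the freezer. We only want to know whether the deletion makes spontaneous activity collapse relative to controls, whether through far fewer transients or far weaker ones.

Best answer: You will be detecting events in very small structures, where faint labelling lets noise swallow the weaker ones. Your virus, given neonatally, shows around a tenth of the transgenic event rate, probably for that reason. Anyone measuring normal rates should therefore use a GCaMP6 line.

For those losses to mislead, however, the answer must depend on absolute counts or modest differences. You are asking about a collapse relative to controls that share the same handicap. Injected controls still show activity, and losing it would answer your question whether the events vanished or merely shrank.

Go ahead with the virus. Inject both groups identically at P1–P2, record each field for at least five minutes, and compare them, presenting the rates as lower bounds.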